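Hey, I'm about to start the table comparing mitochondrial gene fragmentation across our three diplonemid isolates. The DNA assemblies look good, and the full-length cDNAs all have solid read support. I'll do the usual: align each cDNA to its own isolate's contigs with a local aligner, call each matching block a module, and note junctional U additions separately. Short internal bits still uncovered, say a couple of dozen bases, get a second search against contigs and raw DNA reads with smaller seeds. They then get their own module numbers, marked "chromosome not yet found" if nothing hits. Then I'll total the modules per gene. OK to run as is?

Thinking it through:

The table is meant to count separately encoded gene pieces, but the procedure counts alignment blocks and the gaps between them. Good read support makes cDNA artefacts unlikely, and matching each isolate to its own DNA removes strain divergence. Searching raw reads covers chromosomes lost during assembly, smaller seeds help with truly tiny modules, and junctional U additions are already handled.

All of this still assumes that the remaining RNA closely resembles its DNA template. Diplonemid mitochondria also carry out C-to-U and A-to-I substitution editing, sometimes in dense clusters, as in nad4. In cDNA these appear as C-to-T and A-to-G changes. A heavily edited stretch of a couple of dozen bases could make a local aligner clip a module's end or split one module into two blocks. Smaller seeds may still fail, and raw DNA reads would carry the same unedited sequence as the contigs.

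That stretch would then receive its own number and the label "chromosome not yet found", although its template lies within a module already located. One module could be counted as two or three, and differences in editing among isolates would look like differences in fragmentation. This is a credible risk for a few genes, though probably not for most.

The rule for uncovered pieces should therefore change before the run. Compare each one with the genomic sequence continuing from its neighbouring blocks, allowing DNA C to match cDNA T and DNA A to match cDNA G. If it fits contiguously with those directional changes, assign it to the existing module as probable editing, merging the flanking blocks where they are continuous in the DNA. Anything still lacking a template should be listed as unresolved and kept out of the confirmed module totals.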